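Size-exclusion chromatography is supposed to give a protein its final cleanup. Yet when an antibody fragment is purified from cattle plasma, the animal's own paired light chains are so close to it in size that both emerge together. The single peak flatters the purity, and it takes a good gel to tell them apart.

Any separation has this weakness: molecules that behave alike in it are counted as one.

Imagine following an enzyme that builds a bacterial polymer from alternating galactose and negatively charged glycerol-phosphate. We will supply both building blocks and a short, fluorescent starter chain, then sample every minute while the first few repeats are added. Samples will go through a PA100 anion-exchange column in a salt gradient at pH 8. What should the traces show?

The starter, like the antibody fragment, is what everyone expects in its peak, and the new chains are the unnoticed company. Their coincidence has a different origin, though. On this column, galactose reduces retention about as much as glycerol-phosphate increases it while chains are short. Five added repeats can leave the trace almost unchanged, suggesting a lag before the enzyme starts.

Follow those early minutes by electrophoresis instead. Add an equal volume of 2 M sucrose to each stopped sample and load a 25% polyacrylamide gel, including untouched starter and known short products to check resolution. Record fluorescence, then stain with Alcian blue and silver. Return to anion exchange once the chains are longer.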